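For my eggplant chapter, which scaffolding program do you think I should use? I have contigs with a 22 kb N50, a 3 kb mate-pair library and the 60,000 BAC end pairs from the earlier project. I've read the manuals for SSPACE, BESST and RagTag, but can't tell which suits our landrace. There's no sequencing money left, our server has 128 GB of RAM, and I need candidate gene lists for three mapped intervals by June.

Use RagTag with a chromosome-level eggplant reference, such as GUIQIE-1 or a recent 67/3 release. Cultivated eggplants are largely collinear, your own libraries are unlikely to span whole mapped intervals, and 128 GB is plenty.

- Run ragtag.py scaffold on your contigs with the defaults, then locate each interval's flanking markers in both assemblies by BLAST. Check that their order matches your genetic map.
- Map the trimmed, deduplicated mate pairs and the BAC ends to the result. RagTag imposes the reference's order, so clusters of discordant pairs are your warning that the landrace differs. Illumina mate pairs normally face outward, while BAC ends face inward.
- Transfer the annotation with Liftoff and list the genes between the markers. Start from the reference's list, so that genes falling in your assembly gaps aren't lost.

If an interval looks rearranged, scaffold independently with BESST and the mate pairs, since it handles paired-end contamination well. SSPACE is handier for adding the sparse BAC links, supplied as a tab file of mapped positions, but wait until scaffolds approach the BAC insert size. With scaffolds of a few tens of kilobases, BAC pairs skip neighbors and can build interleaved chains that inflate the interval. Lengthen such scaffolds first using the reference's order in the collinear stretches, leaving suspected breakpoints unjoined. Repeating RagTag with a second reference also helps expose reference errors.

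You can pull provisional candidate lists straight from the reference this week, which protects your June deadline. Before calling any candidate missing from the landrace, check raw read coverage over the reference copy.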